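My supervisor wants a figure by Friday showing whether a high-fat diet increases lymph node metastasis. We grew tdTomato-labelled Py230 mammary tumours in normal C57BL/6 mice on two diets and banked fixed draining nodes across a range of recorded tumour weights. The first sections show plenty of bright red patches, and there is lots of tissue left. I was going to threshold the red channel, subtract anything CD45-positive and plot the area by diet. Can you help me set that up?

That quick plot could label tumour-free nodes as metastatic and make the diets look falsely alike. Follicular dendritic cells in immunocompetent mice store tdTomato released by the primary, independently of spread. They are CD45-negative, so your subtraction leaves them in.

Start by choosing nodes from mice with comparable tumour weights, since diet may also change growth, and note the time since implantation. Section three or more separated levels. Add DAPI, IgD to show follicles and CD21/35 to show the networks, then mask the red meshwork that tracks bright CD21/35. Stain neighbouring sections for CD169 and LYVE-1 to map the sinuses, and disregard dots within macrophages.

Have someone unaware of diet outline intact, nucleated, marker-negative cells filled with reporter, checking those near follicles in confocal stacks. Plot incidence using a preset cutoff, and plot burden as 100 × summed confirmed tumour area / summed node area.

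How often uncorrected scoring gives false positives has not been measured. Tally the masked area yourself, and reopen any positive node that is red only in its follicles.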